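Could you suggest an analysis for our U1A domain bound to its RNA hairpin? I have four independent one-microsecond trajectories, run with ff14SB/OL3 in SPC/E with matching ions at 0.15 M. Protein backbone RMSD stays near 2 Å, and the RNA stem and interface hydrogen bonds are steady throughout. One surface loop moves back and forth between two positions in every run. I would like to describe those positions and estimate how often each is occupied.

You can treat this as ordinary loop exchange and cluster it. Added motion is suspect when ff19SB/OL3 is paired with polarizable O3P water, which can disorganize a protein starting from its loops and ends. Long runs in OPC also need care, because interfaces and intricate RNA folds can deteriorate. Your trajectories use ff14SB/OL3 in SPC/E, which is the usual reference for detecting those problems, and your fold and contacts hold. There is no reason to rebuild anything.

1. Reimage the trajectories so that the partners stay together, and discard the initial settling period of each.
2. Superimpose all frames on the backbone of the protein's helices and sheet. Leave the loop and termini out of the fit so that they do not blur the reference frame.
3. Pool the frames and cluster on loop backbone RMSD without refitting. Start with two clusters, then try three and four to see whether a distinct intermediate appears.
4. View the frame nearest each cluster center. Describe the backbone torsions and side-chain contacts that distinguish the states, using one hydrogen bond definition for both.
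5. Calculate each occupancy as the number of frames in that state divided by the number analyzed, separately for each replica.
6. Report the mean of the four values and its standard error, which is their standard deviation divided by two. Neighboring frames are correlated, so they should not be counted as independent observations.
7. Plot the state against time, count the crossings, and compare the first and second halves of each run. Extend the simulations with the same settings if crossings are few or the occupancies are still drifting.

Present the two representative structures with their populations and uncertainties. As with any simulation, these are predictions of the force field, so name it and the water model alongside the numbers.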